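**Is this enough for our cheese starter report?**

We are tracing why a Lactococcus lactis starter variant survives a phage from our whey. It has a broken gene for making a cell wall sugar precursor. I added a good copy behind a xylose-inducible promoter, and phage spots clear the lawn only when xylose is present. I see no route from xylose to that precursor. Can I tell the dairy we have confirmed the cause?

**Best answer:** First put the variant carrying empty vector on the same xylose agar. An inducing sugar can reverse a metabolic defect by itself, even when maps show no route and bulk polysaccharide stays low. Evidence for this is narrow, so check your own strain.

Titer the phage on the parent, empty-vector variant and complemented variant, with and without xylose. Continued resistance with empty vector on xylose confirms your gene. Equal sensitivity leaves the question open, so switch to the native promoter. Meanwhile, report that an effect of xylose has not been excluded.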